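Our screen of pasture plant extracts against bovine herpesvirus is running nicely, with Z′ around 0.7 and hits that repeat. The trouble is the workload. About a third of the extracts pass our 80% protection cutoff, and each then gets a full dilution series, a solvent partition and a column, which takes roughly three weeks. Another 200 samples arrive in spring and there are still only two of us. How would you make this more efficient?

I'd add a triage stage and send only the best five to ten extracts to a column. Your assay is sound, but a one-in-three hit rate suggests a generous screening concentration and plenty of common actives, most likely tannins or pheophorbide A, a chlorophyll breakdown product that can inactivate enveloped viruses in traces.

First, retest hits at a fifth and a twenty-fifth of the current concentration, with matching uninfected wells for viability. Include a curve of pure pheophorbide A under your usual lighting, since it may not matter in every assay. If it's potent, quantify it in the hits by HPLC at 650 nm and favour those that protect clearly more than their content predicts, at a dose where that prediction is well below 100%. Most green extracts contain some, so presence alone shouldn't exclude one.

Give only the top 15 to 20 a full dilution series, and look for a selectivity index above about ten. Try these rules on your existing curves before spring to check that they would have kept your favourites.

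Next, compare the leaders before and after PVPP or polyamide treatment, which you can do in one batch. Park those that lose activity, unless polyphenols interest you. If you have HPLC or LC-MS access, group the rest by profile and pursue one from each group, favouring species with little published chemistry.

For those, replace the initial partition and column with a C18 cartridge, loading 10 to 20 mg on a 500 mg bed and eluting with four or five methanol steps. A dozen can run in parallel, and you need only scale up where activity concentrates in one or two fractions and the pigment doesn't explain it.

If too many still qualify, add the extract after virus adsorption and prioritise those that still protect, since sticky compounds mostly block attachment.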